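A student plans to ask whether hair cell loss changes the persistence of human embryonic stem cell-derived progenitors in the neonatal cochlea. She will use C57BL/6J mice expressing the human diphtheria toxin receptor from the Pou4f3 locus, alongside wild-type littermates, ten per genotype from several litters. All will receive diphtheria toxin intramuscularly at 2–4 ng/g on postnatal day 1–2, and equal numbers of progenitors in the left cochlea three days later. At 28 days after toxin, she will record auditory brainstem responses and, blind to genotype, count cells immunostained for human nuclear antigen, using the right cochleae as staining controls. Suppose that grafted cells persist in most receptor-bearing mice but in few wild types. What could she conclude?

She could conclude that toxin-induced hair cell loss makes the neonatal cochlea more favourable to persistence of the human progenitors, measured about 25 days after grafting.

The comparison depends on wild types keeping their hair cells, so it is reasonable to ask whether the toxin could injure them too. Mouse cells are roughly a thousandfold or more less sensitive than cells bearing the human receptor, and 2–4 ng/g is a low dose that should leave wild-type cochleae essentially intact. Her brainstem recordings will also show whether the controls hear while the receptor-bearing mice are deaf. Even slight damage in the controls would make the groups more alike, so it would not explain the difference.

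Both genotypes receive the same toxin, surgery and cell dose, littermates match the genetic background, and blind counting with uninjected control ears supports the identification of human cells. The greater persistence is therefore reasonably attributed to hair cell ablation and the changes it brings about in the cochlea.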